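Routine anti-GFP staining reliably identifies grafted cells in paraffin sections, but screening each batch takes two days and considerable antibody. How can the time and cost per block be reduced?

First check whether you can see the graft's own GFP without staining. Paraffin processing dims fluorescence, but strongly expressed TagGFP2 can stay visible, while some reporters, including histone-tagged eGFP, can lose nearly all signal. Results differ between labs, so test your own material. Dewax and rehydrate a section from a known positive block, skip retrieval because heat may destroy what remains, mount in aqueous DAPI medium and compare it with an adjacent stained section and ungrafted tissue. True GFP should match the stained cells, whereas autofluorescence usually appears in other channels too. If it works across several blocks, including sparse grafts, screening takes about an hour, and you need only stain negative or doubtful cases, or those where dim cells must be counted.

Otherwise, shorten the stain. Try the primary for one hour at room temperature, followed by a 30-minute HRP polymer and DAB, which fits into one day including retrieval. Test your current dilution alongside two-, four- and eightfold weaker ones, since polymer detection often allows less antibody. A directly conjugated anti-GFP is quicker still, but best suited to strongly expressing grafts.

Use a hydrophobic pen to keep volumes around 50 to 100 µl, and put several levels on each slide. For grafts recognisable on H&E, stain every tenth section that way and reserve antibody for the neighbouring spares. Keep a weak positive control in each run so that lost sensitivity is obvious.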